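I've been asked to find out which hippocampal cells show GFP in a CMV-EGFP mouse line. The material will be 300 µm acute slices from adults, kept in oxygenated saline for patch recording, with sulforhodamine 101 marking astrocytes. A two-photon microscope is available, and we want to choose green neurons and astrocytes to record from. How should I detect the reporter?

This means sorting cell types by a signal, so could something conceal the target in one of them? Tests that need an exposed feature read low when it is covered. Aggregated proteins can pass for having no lipid anchor, probably because the lipid is tucked inside.

In aldehyde-fixed brain, anti-GFP can similarly miss astrocytes beside bright neurons, probably through masking, and heating the sections brings them out. But that requires fixation and an antibody that must reach its site. My slices will be alive, with neither. GFP's own fluorescence needs nothing to bind to it.

So there is nothing to retrieve. I'll image native GFP and sulforhodamine in separate channels, identify neurons by shape and firing, and patch the green cells of each type in the ordinary way.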